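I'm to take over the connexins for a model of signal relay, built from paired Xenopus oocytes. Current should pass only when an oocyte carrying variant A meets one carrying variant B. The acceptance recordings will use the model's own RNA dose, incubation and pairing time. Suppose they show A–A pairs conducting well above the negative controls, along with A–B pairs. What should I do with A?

The usual response is to redesign anything that couples to itself, and its weakness is that it takes one host's answer as the answer for every host. That matters when a connexin is screened in oocytes but destined for mammalian cells, where its self-coupling can be undetectable. For such a project I would retest in mammalian cells at the required expression before touching the design.

Where is A going to work, though? The model is made of oocytes, and the recordings use its RNA dose, its incubation and its pairing time. I would be watching A fail under the very conditions in which we need it to succeed. Whatever allows A to dock with itself in the test will be there in the finished model too, and no result from another cell type would change that.

So I can take the reading at face value. Current between two A oocytes breaks the rule that only A–B contacts conduct. I'll redesign A, aiming to remove its self-coupling while keeping its coupling to B.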